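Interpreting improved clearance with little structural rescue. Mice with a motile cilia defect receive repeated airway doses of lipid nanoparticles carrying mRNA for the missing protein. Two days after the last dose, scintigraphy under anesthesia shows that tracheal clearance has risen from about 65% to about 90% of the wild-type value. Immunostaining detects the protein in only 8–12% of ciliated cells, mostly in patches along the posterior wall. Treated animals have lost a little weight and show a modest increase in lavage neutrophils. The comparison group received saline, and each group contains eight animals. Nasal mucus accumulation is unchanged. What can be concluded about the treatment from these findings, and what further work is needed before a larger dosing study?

The treatment increases measured tracheal clearance, but these data do not establish that it does so by restoring ciliary function. Expiratory airflow can move tracer without working cilia, which may explain why untreated mutants already achieve 65% of normal clearance. Saline also does not control for the particles or RNA.

- Inflammation is the leading alternative, given the neutrophils and weight loss. Faster breathing or altered secretion could increase airflow transport, so the 65% cannot be subtracted as a fixed background.
- Real rescue is also plausible. A minority of corrected cells can contribute disproportionately, and posterior patches may form a transport path. Staining may also miss low expression.
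- Tracer deposition may differ between groups, which the first scan frames should reveal.

The unchanged nasal mucus says little unless the dose reached the nose.

Before scaling up, repeat the regimen with saline, active treatment and the same particles carrying a matched nonfunctional mRNA, plus wild-type references. Deposit tracer and image immediately after anesthetic overdose, horizontally at 37°C, when breathing has stopped but cilia still beat. Airflow may not matter in every setup, so check that saline mutants lose most of their clearance while wild types keep theirs. Record breathing rate in any live scans.

After scintigraphy, measure ciliary waveform and bead transport in washed, opened tracheas, then stain the same tissue, preserving its orientation. Include a later group at one to two weeks, since axonemal protein may outlast the inflammation.

Directional transport over positive patches, with clearance after euthanasia exceeding the RNA control, would justify the dosing study. Similar improvement with control RNA would call for work on formulation and RNA purity first.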